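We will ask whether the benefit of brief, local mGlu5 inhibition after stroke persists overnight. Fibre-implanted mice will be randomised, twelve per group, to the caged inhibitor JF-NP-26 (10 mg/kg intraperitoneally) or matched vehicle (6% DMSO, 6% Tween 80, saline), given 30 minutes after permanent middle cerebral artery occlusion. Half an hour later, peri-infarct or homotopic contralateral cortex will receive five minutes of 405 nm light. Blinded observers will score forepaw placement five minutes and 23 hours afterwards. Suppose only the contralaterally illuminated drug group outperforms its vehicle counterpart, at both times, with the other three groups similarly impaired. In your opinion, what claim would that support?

The first concern is that the caged compound or its solvent could change paw placement without light. Solvent is shared by all four groups, and both drug groups receive the same systemic dose. An effect of the intact compound, or of spontaneous uncaging, large enough to explain the improvement should therefore also appear in the peri-infarct drug group. It could be hidden only if peri-infarct illumination caused an offsetting harm, which is unlikely when the two illuminated vehicle groups perform alike. The contralateral vehicle group also accounts for the fibre and light alone.

A more substantial issue is that systemic dosing followed by local uncaging was developed for perfused tissue. It relies on blood delivering the precursor and on violet light reaching it. Contralateral cortex should meet both conditions near the fibre. Peri-infarct cortex may not, because the drug arrives after permanent occlusion, and swelling or pooled blood can alter the already short reach of 405 nm light. Collateral flow will supply some drug, but a severalfold shortfall is plausible and could erase a response. This limits interpretation of the negative site without weakening the positive one.

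Finally, five minutes of light does not mean five minutes of inhibition, since the released inhibitor remains until it diffuses away or is cleared. A small, locally released amount of a reversible drug is unlikely to maintain useful receptor occupancy for 23 hours, although its exact duration is unmeasured.

The result would support the claim that a single brief photoactivation of the mGlu5 inhibitor in homotopic contralateral cortex, one hour after occlusion, improves forepaw placement within minutes, with benefit still present 23 hours later. Peri-infarct activation would be ineffective under this protocol, though not necessarily with equal local exposure. Smaller infarcts, a particular plasticity mechanism and recovery beyond the first day would remain untested.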